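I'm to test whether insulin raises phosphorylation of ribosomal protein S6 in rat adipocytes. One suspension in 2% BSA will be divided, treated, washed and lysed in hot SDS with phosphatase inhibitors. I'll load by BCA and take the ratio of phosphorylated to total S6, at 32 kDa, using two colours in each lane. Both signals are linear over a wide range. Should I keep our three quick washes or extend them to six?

Most people would worry about losing phosphates in the lysate, but hot SDS and inhibitors cover that.

What catches my eye is loading by an assay that counts any protein, since whatever accompanies the sample gets reported as sample. Total iron can likewise flatter an extraction of magnetic particles from bacteria, probably because intact cells persist. Here albumin may well outlast the washes, leaving less cell protein per lane than I intend. That would lower a target normalised to total protein, and could add a false band at 60–65 kDa.

My answer, though, is a ratio of two signals from the same protein in the same lane. Underloading shrinks both equally and cancels, and S6 runs well clear of albumin. Further washing would only add handling and delay after stimulation. I'll keep the three quick washes and compare the ratios as usual.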